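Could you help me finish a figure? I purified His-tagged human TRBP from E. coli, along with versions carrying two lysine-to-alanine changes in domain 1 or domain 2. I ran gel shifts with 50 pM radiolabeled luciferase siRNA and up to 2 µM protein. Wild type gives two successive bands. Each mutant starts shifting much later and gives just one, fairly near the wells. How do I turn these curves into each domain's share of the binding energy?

Find out what those mutant bands contain first. Disabling one TRBP domain can yield a larger complex despite weaker binding, apparently by multimerization, so your ratio might compare a multimer with a monomer.

1. Repeat the titrations side by side, marking both wild-type complexes with low and high protein lanes. Be suspicious of anything above the upper one.

2. Most importantly, size the complexes by gel filtration across their transitions, perhaps at 0.2, 0.7 and 2 µM, and immunoblot the fractions. Increasing mass suggests multimers, and constant mass suggests a defined species.

3. Inject siRNA and protein separately too, because siRNA elutes deceptively large and your preparation might assemble without it. Resolve doubtful masses by light scattering.

4. Chase preformed complexes with cold siRNA. A faster complex suggests redistribution of extra protein, but direct probe release doesn't prove 1:1 binding.

5. Apply ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only to equal stoichiometries. Failing that, show apparent Kd values with sizes, and cross-check using single domains confirmed to be monomeric.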